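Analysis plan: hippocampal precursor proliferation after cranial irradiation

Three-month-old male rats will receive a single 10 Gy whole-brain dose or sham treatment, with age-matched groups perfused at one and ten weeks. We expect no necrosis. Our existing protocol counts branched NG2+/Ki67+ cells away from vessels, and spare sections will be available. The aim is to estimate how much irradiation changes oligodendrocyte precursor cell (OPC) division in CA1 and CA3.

The primary count will exclude Iba1+ cells. Even in unlesioned tissue, dividing microglia can label for NG2 and remain branched. They rise roughly eightfold a week after this dose in young adult rats, so the existing protocol would tend to exaggerate the OPC response.

1. We will stain both groups for Ki67, NG2 and Iba1 together. CD68 misses too many microglia to substitute.
2. We will acquire confocal stacks at 0.5 µm steps and require labeling around each Ki67+ nucleus.
3. Iba1+ cells will count as microglia or macrophages regardless of NG2, and nonvascular NG2+/Iba1− cells as presumptive OPCs.
4. Spare sections stained for NG2, Iba1 and PDGFRα will test whether nearly all NG2+/Iba1− cells express PDGFRα.
5. Both dividing populations will be reported per cubic millimeter, by region and time point.

Because the overlap is not well established, we will measure c, the Iba1+ fraction of NG2+/Ki67+ cells, in every group. The corrected fold change is the pooled fold change × (1 − c_irradiated)/(1 − c_sham). We will not interpret it as population growth or oligodendrocyte production.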